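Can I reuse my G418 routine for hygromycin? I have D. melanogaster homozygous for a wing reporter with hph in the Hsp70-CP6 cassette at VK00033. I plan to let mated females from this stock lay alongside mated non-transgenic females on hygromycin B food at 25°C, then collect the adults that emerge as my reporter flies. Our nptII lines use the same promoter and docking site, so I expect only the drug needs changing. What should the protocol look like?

You also need to heat shock the developing progeny. At VK00033, basal Hsp70-driven expression is enough for G418, puromycin and blasticidin selection, but hph homozygotes need heat to be resistant enough. A constant 25°C can cost you the reporter flies along with the non-carriers. The promoter probably leaks too little of this enzyme, though heat might also protect through the general stress response.

If you can get the reporter with nptII at this site, use that on 350 µg/mL G418, unheated. Otherwise, do the following.

1. Put the parents on hygromycin B food at 25°C.
2. After 24 hours, stand the vials in a 37°C water bath for 30 minutes. Submerge them only three-quarters, since heat can kill the parents.
3. Return them to 25°C, and repeat the bath every two days for a week.
4. Remove the parents and rear the progeny for two more weeks.

Find your dose before the real collection, because genetic background can shift it up to about twofold. Rear carriers and matched non-carriers separately on solvent alone and on a series covering at least 35 to 65 µg/mL, heating every vial as above. Take the lowest dose that kills all non-carriers while carriers survive about as well as on heated solvent food.

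This procedure is established for homozygotes with your cassette and site. If you later select heterozygotes, or change the construct or insertion, rear carriers of the intended copy number and matched non-carriers on solvent and several doses, both heated and unheated. Compare each with solvent under the same heat treatment. Use an unheated dose if one separates them cleanly, and a heated dose if only that does. If neither works, adjust the doses or switch marker.

Keep the parent stock on regular food without heat, and give the baths to every selection vial in this experiment.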